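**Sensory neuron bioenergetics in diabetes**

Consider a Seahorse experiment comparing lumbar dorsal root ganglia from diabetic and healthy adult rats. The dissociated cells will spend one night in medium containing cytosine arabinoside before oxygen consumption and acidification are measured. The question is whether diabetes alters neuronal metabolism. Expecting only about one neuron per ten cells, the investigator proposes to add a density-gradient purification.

The gradient may well be unnecessary. Under these culture conditions, wells stripped of most neurons show little respiration or acidification, despite retaining the majority cell population. Diabetes could alter glial metabolism, however, so the contribution of those cells should be measured in both groups of animals.

Soon after seeding, wash several wells from each group repeatedly with medium to detach the loosely adherent neurons. Assay them the following day beside unwashed wells, then count neurons by NeuN and all nuclei by DAPI. For each readout, multiply the washed-well rate per non-neuronal cell by the number of such cells in an unwashed well. Dividing by the unwashed rate gives their approximate share.

Express the main results per nucleus and confirm that neuron proportions are similar. With a predominantly neuronal signal, a slip from 10% to 8% neurons mimics a metabolic deficit of about 20%.

Reserve enrichment for the case in which the non-neuronal share could account for the diabetic difference. Otherwise, omit the gradient and assay the mixed culture.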